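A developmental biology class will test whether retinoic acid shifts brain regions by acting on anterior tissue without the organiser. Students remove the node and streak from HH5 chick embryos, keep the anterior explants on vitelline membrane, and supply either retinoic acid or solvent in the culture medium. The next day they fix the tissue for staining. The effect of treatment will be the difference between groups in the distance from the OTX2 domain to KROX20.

That distance combines cell identity with tissue movement. Excision leaves a gap, and loose confinement lets the neural halves collide and protrude backwards into it. The distance can therefore change sign even with solvent alone, and subtracting controls cannot correct individual inversions.

Hence both groups need a healed midline. Clear yolk and saline, join the edges using an eyelash knife, and burn small membrane spots tightly around the whole explant with a soldering iron at about 250°C. Success rates are unmeasured, so first confirm that solvent controls keep OTX2 in front.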